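## Zinc alginate takes slow piperazine ketones further

Fresh zinc-alginate beads of *Candida parapsilosis* reduce sluggish piperazine ketones further than calcium-alginate beads, even after a 12-hour cure in 2% zinc chloride. The gain is roughly 10–30 percentage points of conversion in a day. Dismissing zinc as toxic therefore sacrifices conversion. Screening on an easy ketone also misleads, because both bead types reach nearly the same plateau within hours.

The cause is untested. Zinc may support a zinc-dependent reductase, or it may make the cells or gel leakier, helping the ketone reach the enzyme.

## Gel with zinc for single runs

For a single run on a slow piperazine ketone, replace calcium chloride with zinc chloride.

1. Stir 0.8 g sodium alginate in 40 mL water at 50 °C for an hour and cool. Add 4.0 g lyophilized cells in 20 mL water and stir for another hour.
2. Drip into chilled 2% w/v zinc chloride to form 1.5–2.0 mm beads.
3. Cure for 12 hours, then wash three times with 100 mL of 50 mM Tris, pH 7.5.
4. Shake 300 mg wet beads per mL of 25 mM Tris, pH 7.0, containing 10 mM ketone and 4% v/v isopropanol, at 30 °C for 24 hours.

The costs are zinc waste and shorter bead life. On an easy ketone, zinc leads for about three two-hour cycles but retains only a tenth of its activity by the sixth, against roughly 40% for calcium.

## Where zinc's advantage holds

The advantage is established for strain WY12 on a narrow range of piperazine ketones under these conditions. Very sluggish ketones can still convert poorly.

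For other strains, ketone classes, loadings or cofactor regeneration systems, split one slurry into zinc and calcium batches. Run your ketone in triplicate at equal cell mass and pH, measuring conversion at 2, 4, 8 and 24 hours and final enantiomeric excess. If zinc leads beyond replicate scatter with equal selectivity, use it. If it ties or trails, keep calcium. If neither converts, test both on an easy ketone. Remake inactive beads, or try another catalyst if both are active.

## Choosing between calcium and zinc

Keep calcium for easy ketones, strict limits on zinc in wastewater, or extended reuse on a ketone it converts well. For a single run on a slow piperazine ketone, use fresh zinc beads.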